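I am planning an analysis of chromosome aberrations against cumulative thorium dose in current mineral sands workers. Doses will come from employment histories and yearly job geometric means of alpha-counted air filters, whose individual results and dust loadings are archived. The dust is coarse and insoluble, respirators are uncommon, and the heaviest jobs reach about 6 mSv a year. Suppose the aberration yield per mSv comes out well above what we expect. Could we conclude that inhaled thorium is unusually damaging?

You could not conclude that yet, because understated doses would also steepen the slope. In heavily exposed mineral sands workers, bioassay can imply several times the intake assigned from job-group air sampling. If all your doses were a third of their true values, a linear slope would be three times too large.

Begin by rebuilding the exposure table. For each filter, calculate percentage alpha loss as 30.3L − 4.90L² + 0.283L³, where L is loading in mg/cm², and divide by (1 − loss/100). Replace geometric means, which understate cumulative intake, with arithmetic means. Multiply by hours and by 1.2 m³/h for light work or 1.7 for heavy work. Review jobs with a geometric standard deviation of 2.5 or more, check that the samplers suited coarse dust, and sample highly exposed participants repeatedly.

These repairs may not close the gap, so test the doses independently. Predict urinary thorium from the rebuilt histories. If it should be detectable, measure two or three 24-hour urines by ICP-MS from about five highly exposed participants and from unexposed controls. Divide background-corrected excretion by the ICRP prediction for 1 Bq/day over each exposure period to obtain intake in Bq/day.

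Start from Type S absorption, 10 µm dust, nose breathing and 1.7 m³/h. Repeat for 5 and 15 µm, mouth breathing and other dissolution rates, carrying each case through to dose. Finer dust or mouth breathing narrows the intake gap but increases dose per becquerel, and slower dissolution especially increases urine-based dose.

Which intake is right isn't established, and a ratio from heavily exposed people should not be used to rescale the cohort. Refit with the corrected air doses, and present the bioassay comparison as uncertainty in the dose scale.

If the methods roughly agree, the slope is better supported. If bioassay is lower, examine solubility and respirator use before reducing doses. If it is consistently higher, advise tighter dust control and make no claim of unusual potency.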